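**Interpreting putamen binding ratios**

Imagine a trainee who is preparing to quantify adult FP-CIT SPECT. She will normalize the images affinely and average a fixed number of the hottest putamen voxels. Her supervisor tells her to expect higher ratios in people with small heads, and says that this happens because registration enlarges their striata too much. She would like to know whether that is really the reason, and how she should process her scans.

The trend is real, but the supervisor's explanation is only a possibility. Let DET be the factor by which registration multiplies volumes. If striatal volume scales as intracranial volume^0.4, its registered volume scales as DET^0.6, and a fixed count would sample a smaller, hotter fraction in small heads. This has not been shown to be the cause. Attenuation, scatter or sex differences could contribute.

She does not need to settle the cause to reduce the trend. On multiple-pinhole images without attenuation or scatter correction, the following procedure removes just over half of the slope.

1. Register each scan to MNI space using a 12-parameter affine transformation.
2. Calculate DET = |det(A[:3,:3])|, where A maps native to template millimeters and contains no voxel-size scaling. Values should lie around 0.9–2.0, with smaller heads at the upper end.
3. Measure reference uptake as the 75th percentile of brain parenchyma outside the striata, thalamus, brainstem and cerebellum.
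4. In a putamen mask of about 57 ml on each side, average the hottest N = round(1,250 × DET^0.6) voxels. This assumes 2 mm voxels. On another grid, replace 1,250 with the number that fills 10 ml.
5. Calculate SBR = (mean / reference uptake) − 1, and retain the lower side.
6. Establish new normal limits and a new cutoff, since normal values fall by about 10% and the cutoff may move differently.

With another camera, reconstruction or reference region, she should first regress normal SBR on DET, age and sex, using each count in turn. If scaling shrinks a positive slope and narrows the spread, she should adopt it. If most of the slope persists, she can adjust fixed-count values as SBR − μ × (DET − mean DET), taking μ and the mean from many local normal scans and setting a separate cutoff. If the slope was absent, or becomes negative, she should keep the fixed count.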